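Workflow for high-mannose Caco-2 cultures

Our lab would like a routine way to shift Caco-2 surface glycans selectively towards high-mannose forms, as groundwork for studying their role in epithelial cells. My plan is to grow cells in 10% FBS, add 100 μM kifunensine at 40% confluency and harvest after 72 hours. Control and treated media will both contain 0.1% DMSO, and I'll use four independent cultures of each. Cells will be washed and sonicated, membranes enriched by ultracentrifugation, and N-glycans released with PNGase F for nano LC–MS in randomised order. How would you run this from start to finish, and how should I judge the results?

I'll follow a glycan from its source. Kifunensine blocks class I mannosidases, so new glycoproteins retain mainly Man9 and Man8. The dose is ample, and 72 hours of growth and turnover should replace most older complex glycans.

Could the proteins carrying them change too? Mannose trimming contributes to ER disposal, so some may change in abundance. But folding through calnexin and export generally continue, and it would take wholesale proteome remodelling to explain the expected shift. That is unlikely, although I'd check any particular protein used in later functional work.

At harvest, the pellet collects ER and Golgi along with plasma membrane, so some high-mannose signal is internal, while adsorbed serum proteins contribute complex glycans. These raise the control baseline and leave a complex residue after treatment, but shouldn't conceal a large shift. PNGase F releases both classes well from denatured protein.

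I'd therefore run it as planned. I'd seed the four pairs equally, dose at 40% confluency, replenish drug or vehicle at any medium change, and record cell number and viability. After three cold PBS washes, I'd scrape, sonicate with protease inhibitors, clear nuclei at low speed and pellet membranes at about 100,000 to 200,000 g for an hour. I'd denature equal amounts of protein, digest with PNGase F, keep the glycan-containing supernatant, clean it on graphitic carbon and inject in randomised order with blanks and a pooled reference.

I'd judge success by high-mannose forms dominating every treated culture, roughly 80% or more of the signal, led by Man9 and Man8, with complex and hybrid forms falling and viability preserved. Increased concanavalin A and reduced PHA-L binding on live, intact cells would confirm that the change reached the surface.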